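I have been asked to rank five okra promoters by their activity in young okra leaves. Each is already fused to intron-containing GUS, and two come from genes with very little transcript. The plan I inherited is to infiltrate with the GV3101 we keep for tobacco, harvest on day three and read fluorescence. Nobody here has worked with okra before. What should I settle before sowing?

The strain comes first, because poor delivery would make my two quiet promoters look dead. In upland cotton cotyledons, I would expect LBA4404 to give roughly ten times the signal of GV3101 and four times that of EHA105, with more wound-responsive transcription. Those figures are thinly supported, and LBA4404 barely works in some species, so okra needs its own comparison.

I will put the likely strongest and weakest promoters, plus a promoterless control, into all three strains. Each combination gets at least three seedlings, with identical bacterial density and 0.01% Tween 20. Silwet L-77 stays in reserve, since it can raise stress along with expression.

On days three, four and five, I will measure 4-MU per minute per milligram of protein and subtract the matching promoterless value. I also need qRT-PCR of a validated okra wound marker in inoculated and untreated leaves.

All five promoters then go into whichever strain lifts the weak one clearly above background with tolerable stress. For stress-sensitive work in cotton, the compromise is EHA105 with Tween, but here my pilot decides.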